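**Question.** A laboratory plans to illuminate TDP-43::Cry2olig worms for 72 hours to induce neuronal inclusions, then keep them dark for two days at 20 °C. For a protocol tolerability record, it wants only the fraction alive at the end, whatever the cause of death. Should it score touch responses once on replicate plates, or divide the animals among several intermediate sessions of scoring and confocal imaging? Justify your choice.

**Model answer.** A long unobserved interval follows induction, which raises the possibility that an apparently stable state will slowly reverse. These inclusions can show no photobleaching recovery after six hours of darkness and still dissolve at approximately twelve. Evidence from different laboratories conflicts, so anyone claiming two days of inclusion exposure should check their lifetime directly.

That error requires a conclusion that depends on the inclusions remaining. Here the quantity wanted is survival under a specified schedule. The inclusions may well disappear on the first night, but any effect of their disappearance is already part of that outcome. Knowing its timing would not change the fraction alive.

The laboratory should score once, at the end, and report survivors as a fraction of starting animals, with plates as replicates and unilluminated siblings for comparison.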